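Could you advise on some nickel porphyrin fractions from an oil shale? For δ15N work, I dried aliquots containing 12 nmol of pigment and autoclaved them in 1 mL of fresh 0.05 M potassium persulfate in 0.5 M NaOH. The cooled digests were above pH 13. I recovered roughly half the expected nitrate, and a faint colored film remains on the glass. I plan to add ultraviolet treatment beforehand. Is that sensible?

Nitrate appears in these digests as hot persulfate oxidizes the pigment, generating acid along the way. When a recipe starts with little hydroxide, that acid can exhaust it, and the resulting poor yield is easily blamed on the porphyrin. Your reagent began at 0.5 M and finished above pH 13, so base did not run short. The leftover film points to material that resisted digestion, and your plan is the right next step.

Irradiate fresh aliquots in dichloromethane for six hours, dry them completely, and autoclave with the same reagent. There is no reason to add more hydroxide. Use as little solvent as practical, and take an equal volume through the whole procedure as a blank, because solvent can be the largest source of stray nitrogen.

Subtract that blank from the measured nitrate and compare the remainder with the 48 nmol your pigment contains. Include a standard of known δ15N in the batch. Set aside isotope values from the half-converted digests, since partial oxidation may fractionate nitrogen, and proceed once recovery is close to complete.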